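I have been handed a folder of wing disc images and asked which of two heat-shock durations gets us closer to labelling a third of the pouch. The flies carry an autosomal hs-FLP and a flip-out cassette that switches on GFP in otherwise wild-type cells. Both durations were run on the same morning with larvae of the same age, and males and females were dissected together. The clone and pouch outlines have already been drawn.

Do I need new dissections sorted by sex? I would if these were Minute losers, which take up considerably less pouch in males, so that an uneven mix could pass for a treatment effect. But these cells differ from their neighbours only by GFP. They are neutral clones, which do not show that gap, so I can use the pooled images as they are. I will divide GFP area by pouch area for each disc, calculate the mean and spread for each duration, and recommend whichever lands nearer one third.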